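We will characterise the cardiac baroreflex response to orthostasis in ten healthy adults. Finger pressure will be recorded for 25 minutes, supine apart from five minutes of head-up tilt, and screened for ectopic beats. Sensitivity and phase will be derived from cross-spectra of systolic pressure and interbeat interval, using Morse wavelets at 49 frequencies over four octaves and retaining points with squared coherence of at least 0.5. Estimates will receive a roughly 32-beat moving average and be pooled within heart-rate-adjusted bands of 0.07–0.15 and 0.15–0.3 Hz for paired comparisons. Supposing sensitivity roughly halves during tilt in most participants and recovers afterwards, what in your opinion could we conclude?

Wavelet cross-spectra track how much interbeat interval changes per unit of systolic pressure, with the coherence threshold retaining periods of clear coupling. Could that processing manufacture a halving? The wavelets and 32-beat average blur transitions over roughly half a minute to a minute, well short of the five-minute tilt, and blurring would shrink the contrast. Thresholding can bias absolute sensitivity somewhat, but the same rules apply in both postures, and such bias is unlikely to produce a reversible twofold change in most participants.

You could conclude that head-up tilt reversibly reduces spontaneous cardiac baroreflex sensitivity by about half in these healthy adults, consistent with vagal withdrawal during orthostasis.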